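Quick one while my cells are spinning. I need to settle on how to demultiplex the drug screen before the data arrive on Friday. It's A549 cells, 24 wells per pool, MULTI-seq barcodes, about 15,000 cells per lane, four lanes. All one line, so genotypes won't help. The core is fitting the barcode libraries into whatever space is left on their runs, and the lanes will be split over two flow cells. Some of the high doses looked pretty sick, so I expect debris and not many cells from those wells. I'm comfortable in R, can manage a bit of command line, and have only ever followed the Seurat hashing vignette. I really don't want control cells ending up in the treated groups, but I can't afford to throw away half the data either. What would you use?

I'd use deMULTIplex2. It runs in R, was designed around MULTI-seq, and models the background barcode each cell picks up. It generally copes better than Seurat's HTODemux with many tags, uneven well sizes and contamination from dying cells. It also suits your unpredictable depth, since HTODemux can mislabel singlets as doublets when lipid barcodes are sequenced deeply.

Ask the core for about 5,000 barcode reads per cell, or 75 million per lane, and to keep the libraries for a top-up. Leftover space is your main risk, because no method rescues too few reads, though about 100 barcode UMIs per cell is often enough in a clean library. If a library is on both flow cells, combine its FASTQs before counting so UMIs are deduplicated. The package's readTags and alignTags functions make the count matrix.

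Run demultiplexTags on each 10x lane separately, with raw counts, cells as rows and only the barcodes you used. Remove empty droplets and obvious debris first, but keep the mitochondrial filter loose so you don't lose the drug response. Start with the defaults, keep singlets, and expect roughly 6 to 12% doublets, depending on chemistry.

To protect the treated groups, require a posterior probability of at least 0.9 for the assigned tag, and check that your conclusions hold at 0.99. Inspect the diagnostic plots for the high doses, since a tag with very few real cells can be fitted to background. Be suspicious of healthy-looking cells with weak tag counts in those wells, but judge them on the barcode, because they could be real survivors. Report nearly empty wells as such.

If more than about 20% of good cells come back negative, look at their barcode counts. Low counts with few duplicate reads call for more sequencing, while heavily duplicated reads point to weak labeling. If the fit fails for sparse wells, try hashedDrops from DropletUtils and keep its confident calls, as it doesn't need a positive population for each tag. Check its unassigned and doublet fractions, because the defaults can discard most good cells in noisy data, while lowering confident.min can pass doublets containing control cells as treated singlets.

Before Friday, run the package's example and prepare your barcode-to-well table. Include a few unused barcodes in a separate test run, since any cells assigned to them expose false calls.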